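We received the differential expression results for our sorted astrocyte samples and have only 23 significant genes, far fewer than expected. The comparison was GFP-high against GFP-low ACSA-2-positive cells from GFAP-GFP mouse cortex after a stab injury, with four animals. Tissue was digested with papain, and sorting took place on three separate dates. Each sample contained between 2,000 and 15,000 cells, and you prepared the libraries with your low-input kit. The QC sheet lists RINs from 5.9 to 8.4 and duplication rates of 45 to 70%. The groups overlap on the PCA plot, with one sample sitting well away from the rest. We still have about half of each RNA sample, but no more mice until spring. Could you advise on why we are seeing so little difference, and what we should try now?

The likeliest explanation is that technical variation is swamping a modest difference. With four animals, uneven cell numbers and variable RNA quality, one poor library can remove most of your power. We suggest reanalysing before using more RNA.

First, check the outlier's identity, mapping rate, genes detected and gene body coverage. Exclude it only if it fails on technical grounds, and compare results with and without that animal. Then confirm that the analysis was paired, using animal plus GFP group as the design. This also accounts for sort date, provided each animal's fractions were sorted together. Duplication of 45 to 70% is common at low input, so don't remove duplicates unless you have UMIs.

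The fractions may also be biologically similar, because GFAP-GFP intensity is an imperfect measure of reactivity. Compare GFP, Gfap, Vim and Serpina3n within each pair. Consistent enrichment suggests limited power, whereas little change points to closely spaced gates or too much uninjured cortex. If you harvested soon after injury, GFP might also have trailed GFAP, leaving reactive cells in the low fraction, though your line may have no such lag. Check Cx3cr1 and Mbp for contamination, and Fos and Jun for digestion stress.

If the markers separate, ranked gene set analysis may recover useful biology. If some libraries have low complexity, remaking all eight together from matched inputs with a random-primed kit is worthwhile, whereas deeper sequencing would add little.

Otherwise, save the RNA for qPCR validation. In spring, aim for six or more animals, tighter lesion dissection, well-separated gates and uninjured controls. Co-stain GFP and GFAP in a pilot at your harvest day to check that they agree.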